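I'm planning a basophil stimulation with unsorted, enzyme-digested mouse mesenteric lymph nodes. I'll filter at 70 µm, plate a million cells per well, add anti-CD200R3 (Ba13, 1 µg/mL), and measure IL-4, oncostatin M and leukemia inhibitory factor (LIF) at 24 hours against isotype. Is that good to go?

Best answer: You're sampling once, long after the trigger, so anything transient will be undercounted. Geneticists hit this when deleting an essential gene in sperm precursors: affected cells die off, and late samples make the deletion seem inefficient.

Your harvest could similarly understate secretion, although the mechanism needn't match. In lung digests, LIF induction can be visible at 3 hours and lost by 24. As a separate matter, Ba13 at your dose can induce none of your three cytokines in lung, whereas anti-FcεRIα (MAR-1) induces them all. That is unexplained and varies by lab, so it's only a suspicion for nodes.

Check by adding MAR-1 wells at 1 µg/mL with their own isotype. Make 3 hours your primary collection, and keep a duplicate plate for 24. If only MAR-1 lifts IL-4 above isotype, use it from then on.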